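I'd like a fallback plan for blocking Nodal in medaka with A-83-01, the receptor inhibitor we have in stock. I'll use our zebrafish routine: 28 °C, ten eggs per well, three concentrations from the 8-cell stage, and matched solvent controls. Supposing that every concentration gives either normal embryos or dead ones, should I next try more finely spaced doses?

All your conditions would still share a start time taken from another fish. When survival depends on age at exposure, varying only the amount may never separate a useful effect from a lethal one. With every well starting at eight cells, you might discard a perfectly serviceable inhibitor.

There are grounds to suspect this. SB-505124, which targets the same receptors, makes medaka disintegrate if given before the blastula stage. Given to blastulae at just 7.5 µM, it produces somite loss, severe neural defects and often cyclopia. The disintegration is unexplained, so your compound may or may not share it.

To find out, cross your concentrations with 8-cell, early blastula and late blastula starts, the last two at roughly 6 and 8 hours. Record survival and defects separately, ideally with blastulae in 7.5 µM SB-505124 as a reference. Keep a start that leaves embryos whole and the lowest consistently effective dose.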